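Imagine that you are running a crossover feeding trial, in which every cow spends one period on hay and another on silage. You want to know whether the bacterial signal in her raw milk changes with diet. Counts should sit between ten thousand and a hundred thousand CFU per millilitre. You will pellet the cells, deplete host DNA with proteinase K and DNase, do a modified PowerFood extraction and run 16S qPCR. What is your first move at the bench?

Most of you would spin, then dissolve the pellet with a quick splash of EDTA. That costs you signal. Give the whole milk ten times as much EDTA beforehand, and your 16S curves come up nearly two cycles sooner. EDTA grabs calcium, and without calcium the casein micelles fall apart. Your trial design changes none of that chemistry. So, for every cow in both periods, measure out 45 mL of milk, mix in 3.0 mL of half-molar EDTA at pH 8.0 plus 2.0 mL of TE, and then go to the centrifuge.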